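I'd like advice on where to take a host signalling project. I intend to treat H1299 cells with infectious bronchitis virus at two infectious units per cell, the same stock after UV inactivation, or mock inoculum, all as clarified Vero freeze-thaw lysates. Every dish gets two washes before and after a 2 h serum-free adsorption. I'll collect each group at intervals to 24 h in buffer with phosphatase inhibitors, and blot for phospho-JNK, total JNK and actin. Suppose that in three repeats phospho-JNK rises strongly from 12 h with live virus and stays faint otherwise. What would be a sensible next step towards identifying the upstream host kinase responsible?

Let's imagine we spend months chasing a kinase and find that it has nothing to do with infection. What could our controls have missed? The inoculum is a crude lysate, so infected Vero cells contribute cytokines and damage signals that mock lysate lacks. The UV-treated stock covers those unless irradiation also destroys the active factor. We would therefore need a UV-sensitive contaminant that acts despite the washes and takes about 12 h to show itself. Carried-over stimuli usually activate JNK within minutes to an hour or so, whereas this delay fits viral replication. That explanation is unlikely.

We could also be watching the stress of late infection, since fusion and cell death can activate JNK while total JNK and actin still look normal. For that to dominate, we would expect substantial damage by the time the signal first rises. We can note cell condition and work near 12 to 16 h. Even then, damage would change our account of the trigger, while leaving a real upstream kinase to find.

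So we can reasonably treat this as replication-dependent JNK activation and move up one tier, to MKK4 and MKK7, the two kinases that directly phosphorylate JNK. Let's blot their phosphorylated and total forms over the same time course, then deplete each separately and both together, and read phospho-JNK and phospho-c-Jun after infection. Depletion is the deciding test, because a kinase can be activated without being required, and these two can cooperate. We should measure viral N protein or RNA alongside, so that poorer infection isn't mistaken for a signalling defect. If losing one kinase removes the JNK response at comparable infection, and an siRNA-resistant copy restores it, we have our immediate upstream kinase and can turn to the MAP3Ks above it.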